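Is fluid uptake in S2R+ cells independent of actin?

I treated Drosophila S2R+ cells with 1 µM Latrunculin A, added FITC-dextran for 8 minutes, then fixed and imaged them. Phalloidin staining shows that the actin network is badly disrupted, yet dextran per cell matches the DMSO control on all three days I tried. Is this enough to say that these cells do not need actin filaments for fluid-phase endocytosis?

No, because eight minutes gives dextran plenty of time to come back out. Expect S2R+ cells to release about 40% of a load within five minutes. Latrunculin A inhibits this release along with entry, so extra retention can conceal an entry defect exceeding 50%, even with perfect phalloidin controls.

Repeat with **a 1-minute pulse** at 1–2 mg/mL, timing dishes individually. Add 3-, 5- and 10-minute pulses, always with 30 minutes of total drug exposure.

Separately, load untreated cells for two hours, wash, and chase in drug or DMSO without dextran, sampling closely through the first five minutes. The initial fractional loss per minute gives k, and your pulse should be shorter than 0.2/k. This estimate can run low, so confirm that early control uptake is roughly linear. Neutralize all fixed samples with 30 mM ammonium chloride to remove FITC quenching.

Look for a drug-to-DMSO ratio that begins low and recovers with longer pulses, together with slower loss during the chase. That combination means both entry and exit are inhibited. The supporting evidence covers few experiments and a single dose, so verify the timing yourself.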